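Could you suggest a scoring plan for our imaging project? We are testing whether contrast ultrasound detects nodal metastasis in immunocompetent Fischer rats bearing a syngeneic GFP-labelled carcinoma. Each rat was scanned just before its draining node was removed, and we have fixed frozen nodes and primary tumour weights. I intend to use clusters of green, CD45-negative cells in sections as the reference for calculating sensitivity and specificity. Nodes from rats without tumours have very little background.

A quick score could label metastasis-free nodes positive, making correct ultrasound readings look like misses. Follicular dendritic cells can retain reporter protein that drains from a tumour. They are CD45-negative and form networks, so they pass both your criteria. Your tumour-free rats have no GFP source and cannot expose this.

Build the reference this way:

1. Compare rats with similar primary weights, and section throughout each node to catch small deposits.
2. Most importantly, map follicular dendritic networks and follicles, then discard GFP that traces the networks. The mouse markers are CD21/35 and IgD, so validate equivalents for rat.
3. Identify macrophages and lymphatics on adjacent sections with CD169 and LYVE-1, and disregard granules within macrophages.
4. Without seeing the ultrasound results, count intact, marker-negative cells with a DAPI-stained nucleus and GFP-filled cytoplasm. Use confocal stacks beside follicles.
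5. Apply a cutoff chosen beforehand, then calculate sensitivity and specificity.

I am extrapolating from tdTomato in one mouse model. Record network-associated GFP area separately to learn how much it matters in your rats.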